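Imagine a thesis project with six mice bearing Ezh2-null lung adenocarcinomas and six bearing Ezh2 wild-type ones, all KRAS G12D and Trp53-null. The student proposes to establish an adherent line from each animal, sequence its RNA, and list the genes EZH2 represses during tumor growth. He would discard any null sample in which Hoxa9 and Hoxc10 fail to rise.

**1. Will his list describe the tumors?**

It will do so poorly. Monolayers of this cancer answer Ezh2 deletion by raising Hox expression, while tumoroids and tumors keep Hox silent. Many other signatures shift in opposite directions. Having twelve lines doesn't help, because all share the same growth format.

**2. What is wrong with his rule for discarding samples?**

Applied to tumors or tumoroids, it would throw away true knockouts. He should establish excision by PCR and use Foxp2 as the positive control, since that gene increases in all three settings.

**3. How should he use the twelve mice?**

He should sort tumor cells from each, extract RNA from one portion immediately, and grow another as tumoroids for 10–14 days. After sequencing, he tests null against wild type within each preparation. Only a handful of genes will show a log fold change above 0.5 with FDR below 0.05 in both, and those are the ones he should take into H3K27me3 ChIP and EZH2 rescue.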